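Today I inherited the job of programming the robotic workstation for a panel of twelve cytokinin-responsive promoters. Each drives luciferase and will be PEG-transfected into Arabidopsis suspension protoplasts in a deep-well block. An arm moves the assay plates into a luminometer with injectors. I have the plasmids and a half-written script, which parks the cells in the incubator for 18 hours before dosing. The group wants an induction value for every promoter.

The line I need to change is the 18-hour hold. Automation doesn't alter what the cells do while parked: they express the plasmids with no hormone present. Their native genes would still answer to cytokinin, but old luciferase would probably bury most of the new signal. Since the ratio is 1 + S/B, with S the hormone-driven light and B the background, I could end up with twelve values close to one. No per-well baseline division in my script would fix that.

So the timer starts at the final wash of a morning transfection, with the incubator near 25°C. At hour 6, the robot splits each transfection into a minimum of four mock and four hormone wells and brings D-luciferin to 200 µM. Reading begins directly and repeats every 5 minutes. At hour 7, the injectors deliver vehicle or trans-zeatin to a final 1 µM. I must allow no pause afterward, as quick promoters crest within about 1 to 2 hours. Acquisition can last up to 10 hours.

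The DNA mixes need a positive control containing a type-B response regulator, which may brighten the mock wells too. I'll top up every mix to the same total with empty vector, since added plasmid depresses output.

My analysis will flag pairs that disagree before injection, calculate the area under each later trace, and export both AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock).

I'll leave the hold adjustable, because its support comes from just one suspension line and I can't put a general number on the overnight loss. The commissioning run will cover 4, 6 and 8 hours plus overnight, scored on treated-mock separation against replicate noise. Weak responders may prefer 8. Anything bright but flat gets a shorter hold first, with qPCR on a native target to tell a hidden response from an absent one.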